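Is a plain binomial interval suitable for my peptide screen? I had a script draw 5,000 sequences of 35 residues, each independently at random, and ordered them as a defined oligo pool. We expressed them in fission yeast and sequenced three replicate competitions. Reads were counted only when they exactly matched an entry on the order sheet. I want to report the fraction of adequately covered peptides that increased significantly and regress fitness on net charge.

Yes, you can treat each peptide as one observation.

That would be unsafe if your table listed whatever distinct inserts the sequencer found. Mutation during growth or quirks of library construction can then supply many near-identical versions of one founder, which pass coverage filters and appear in every replicate. Those need grouping into families before any statistics are done.

Your rows, however, are exact matches to a list of independent draws. A mutated descendant cannot acquire its own row, and independently drawn sequences of 35 residues essentially never resemble one another closely. There is nothing to collapse.

Divide the number of significant risers by the number of adequately covered peptides, and calculate a Wilson binomial interval from those counts. Regress fitness on charge at the peptide level, accounting for measurement precision as you normally would. No family term is needed.

Also report how many of the 5,000 lacked coverage, since harmful peptides may have disappeared early. Describe your hits as outperforming the pool average, which does not by itself show that they benefit the cell.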